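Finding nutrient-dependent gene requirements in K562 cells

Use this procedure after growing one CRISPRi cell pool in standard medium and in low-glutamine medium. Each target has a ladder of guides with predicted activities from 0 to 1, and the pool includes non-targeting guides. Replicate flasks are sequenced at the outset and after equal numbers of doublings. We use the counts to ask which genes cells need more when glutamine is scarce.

A guide's count falls when cells carrying it grow more slowly than the pool. For targets that tolerate little repression, nearly the whole ladder reaches maximum depletion in either medium. A further dependence then appears only on the lowest rungs and barely changes the area between curves.

1. Convert counts to log2 fold changes relative to non-targeting guides, so that the media share a baseline.

2. Fit a sigmoid against activity for each target and medium. Permit negative midpoints and nonzero intercepts, as guides rated inactive may still repress.

3. Define D(s) as fitted fitness in low glutamine minus that in standard medium at activity s. Record both its mean and D(0). The mean detects broad shifts, while D(0) catches highly sensitive targets.

4. Bootstrap both scores, including flask variation. Accept a candidate when either 95% interval excludes zero, because each score finds targets the other misses.

5. Retest key candidates with weak, strong and non-targeting guides. Evidence for the gain from D(0) is limited and comes from bacteria, so check that weak guides really distinguish your conditions.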